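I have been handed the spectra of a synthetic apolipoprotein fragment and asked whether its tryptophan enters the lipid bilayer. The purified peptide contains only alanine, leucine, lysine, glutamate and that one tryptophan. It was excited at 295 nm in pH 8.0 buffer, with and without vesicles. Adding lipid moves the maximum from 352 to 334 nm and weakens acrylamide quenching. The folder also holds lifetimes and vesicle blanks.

Could another residue be emitting? At this pH, an unusually acidic tyrosine can ionize, absorb at 295 nm and emit around 340-345 nm, which would call for a tryptophan-free control. But this peptide has no tyrosine, so I can read the spectra normally. I will subtract the vesicle blanks, correct for dilution and acrylamide absorbance, and divide each Stern-Volmer slope by its unquenched lifetime. If that rate constant falls with lipid, it and the blue shift support the tryptophan entering the bilayer.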